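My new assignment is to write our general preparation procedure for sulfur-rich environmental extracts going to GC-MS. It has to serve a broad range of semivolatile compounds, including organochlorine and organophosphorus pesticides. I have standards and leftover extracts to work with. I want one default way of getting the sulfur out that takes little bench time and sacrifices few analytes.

I should default to 10–40 mesh copper granules. My instinct was to protect the pesticides by choosing tetrabutylammonium sulfite, but copper earned its destructive name as fine powder. Granules are at least as mild overall as sulfite, and even malathion should lose only around 15% in solvent.

I will specify concentrated hydrochloric acid activation, triple rinses in ultrapure water, methanol and dichloromethane in turn, additions until discoloration stops, and overnight refrigeration. Little is established beyond clean standards, so I must check recovery and sulfur removal in spiked leftovers before issuing the procedure.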